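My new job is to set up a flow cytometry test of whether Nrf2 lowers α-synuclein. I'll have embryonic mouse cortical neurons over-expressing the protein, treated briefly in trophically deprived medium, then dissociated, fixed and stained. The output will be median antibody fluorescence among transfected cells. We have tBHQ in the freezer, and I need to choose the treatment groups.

I can't rest this on tBHQ, however many cells I count. These neurons repress Nrf2, and even after trichostatin A (TSA) relieves that, 10 µM tBHQ doesn't detectably reduce over-expressed α-synuclein. My main group must get 1 µM TSA for 8 hours and then 250 nM CDDO-TFEA for 24, which does reduce it.

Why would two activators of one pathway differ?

The cause isn't settled. I know tBHQ induces the stress gene Jun without needing Nrf2, and kills neurons at this dose. Its oxidative stress might offset the benefit, or it might just activate Nrf2 too weakly. How they compare at equal activation is unknown.

I'll need vehicle, single-drug and Nrf2-knockout groups. Astrocyte-free sister wells will let me check Nrf2 mRNA after 16 hours of TSA, plus Hmox1, Nqo1 and Jun after the combination. I'll count survivors before dissociation, since gating hides lost cells and tolerance of both drugs is unproven.

I'm ordering TSA and CDDO-TFEA, and will keep them if fluorescence falls without neuronal harm.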